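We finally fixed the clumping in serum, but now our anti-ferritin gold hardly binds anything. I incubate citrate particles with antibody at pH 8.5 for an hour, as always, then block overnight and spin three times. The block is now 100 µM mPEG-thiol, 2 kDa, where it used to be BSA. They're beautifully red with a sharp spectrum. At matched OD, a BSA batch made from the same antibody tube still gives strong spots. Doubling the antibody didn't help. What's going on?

The PEG-thiol is most likely displacing your antibody. Thiols bind gold more strongly than adsorbed IgG does, so 100 µM overnight can leave stable, mostly PEG-coated particles even when you add more antibody. PEG may also bury what remains.

The loss varies with the antibody and protocol, so check yours. Wash away unbound antibody, block with PEG or BSA, and compare the supernatants by IgG ELISA. Extra IgG after PEG confirms displacement, while none points toward masking.

Next, try 0.5, 2 and 10 µM PEG for 30 minutes, then add BSA and wash promptly. Keep the lowest dose that survives serum and still gives spots, and retest after a week. If none does both, or you want to keep the overnight block, couple the antibody to 3.4 to 5 kDa carboxyl-PEG-thiol on the gold using EDC/sulfo-NHS, which gives it a sulfur anchor and addresses masking too.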